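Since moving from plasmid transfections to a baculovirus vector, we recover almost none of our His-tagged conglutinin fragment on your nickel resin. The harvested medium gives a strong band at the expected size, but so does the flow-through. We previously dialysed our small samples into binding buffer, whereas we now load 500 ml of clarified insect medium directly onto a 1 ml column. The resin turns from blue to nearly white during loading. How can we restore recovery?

The medium is stripping nickel from the column, which explains the colour loss. Insect media contain histidine and other metal-binding components, and their low pH, around 6.2, also weakens His-tag binding. Your earlier dialysis removed such interference, so restore that step.

1. Keep the flow-through cold, or freeze it, because your protein should be recoverable from it.
2. Use fresh resin, or strip with 50 mM EDTA, wash with water, recharge with 100 mM nickel sulfate, then wash and equilibrate.
3. Concentrate the medium about tenfold and diafilter or dialyse into 20 mM Tris, 300 mM NaCl, pH 8. Without a concentrator, dialyse against three changes of 5 to 10 litres. Raising the pH alone leaves the competitors and can precipitate medium salts.
4. Filter, add 5 to 10 mM imidazole and load at 1 ml/min. Wash with 20 mM imidazole and elute with 250 to 300 mM.

Try 10 to 20 ml first. The resin should stay blue and the band should largely disappear from the flow-through. If it stays blue but binding still fails, use an anti-His blot to check for tag loss.

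For routine direct loading, a strip-resistant resin such as Ni Sepharose excel saves the exchange. If your fragment retains trimeric lectin domains, calcium-dependent capture on GlcNAc-agarose is another option.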